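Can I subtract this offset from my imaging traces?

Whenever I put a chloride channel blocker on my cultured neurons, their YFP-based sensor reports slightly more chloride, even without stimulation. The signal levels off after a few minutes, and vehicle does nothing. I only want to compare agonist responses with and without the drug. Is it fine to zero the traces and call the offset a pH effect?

Measure responses from the settled baseline, but report the offset, and don't call it pH yet. Blockers can depolarize neurons enough to pull extra chloride through the channels they miss.

Swap most bath chloride for gluconate, leaving roughly 8 mM, and add the drug again. If the offset goes away, it was probably influx. Otherwise, suspect pH or optics. A pH dye helps, since the swap itself can affect pH.

Also run current clamp with drug, agonist and both, because altered voltage could explain the offset and distort your agonist comparison.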